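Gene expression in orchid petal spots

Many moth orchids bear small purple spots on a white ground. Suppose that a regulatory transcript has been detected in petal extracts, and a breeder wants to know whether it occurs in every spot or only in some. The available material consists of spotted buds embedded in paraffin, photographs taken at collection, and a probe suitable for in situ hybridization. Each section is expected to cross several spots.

A hasty comparison with the collection photographs could score a spot as lacking expression when the knife had simply missed it. Small spots are hard to trace from a curved surface into a shrunken slice.

The section itself may provide a better record. In snapdragon, vacuolar pigments can remain visible after embedding and are lost only from dewaxing onwards. This observation is qualitative, so test an orchid section first. View it unstained in wax, checking that spots occupy the same cell layer as in fresh tissue, recur in adjacent sections and have clear surroundings.

If they do, photograph every section before removing the wax. Hold exposure and white balance constant, record orientation, and inspect the images while they can still be retaken. Hybridize with a sense control, photograph the same fields, and superimpose each pair using vascular bundles. Score spots and signal separately across several buds, remembering that an older spot may have outlasted its transcripts. If colour is absent or diffuse, use landmarks in the collection photographs and score only spots that can be located confidently.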